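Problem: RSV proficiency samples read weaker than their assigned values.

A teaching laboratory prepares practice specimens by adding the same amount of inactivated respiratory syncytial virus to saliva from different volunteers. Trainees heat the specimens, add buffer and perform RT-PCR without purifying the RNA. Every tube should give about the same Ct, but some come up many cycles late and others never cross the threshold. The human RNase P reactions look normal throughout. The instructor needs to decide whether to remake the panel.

Watch the loading step before remaking anything. Trainees are usually taught to mix whatever they pipette, but here that habit can deliver debris that probably inhibits the reaction. A correctly prepared specimen can then look a hundred times weaker, or negative.

1. Complete all mixing at buffer addition, and set the tubes upright on the bench for five minutes or more.
2. Sample near the surface, staying clear of the bottom. Do not flick or vortex between wells, and let any disturbed tube clear again.
3. After loading those wells, deliberately resuspend each tube and load comparison wells, also in replicate.
4. Count detections under each treatment and subtract the expected Ct from each observed value. Assuming full efficiency, a delay of d cycles is an apparent loss of 2^d-fold.

Use this comparison to decide whether settling helps your assay. Reports from different laboratories conflict, and the supporting work concerns SARS-CoV-2 with SYBR Green reagents.

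Certain volunteers' saliva may fail even with correct handling and healthy RNase P curves. Retest those specimens after RNA extraction before marking a trainee wrong.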